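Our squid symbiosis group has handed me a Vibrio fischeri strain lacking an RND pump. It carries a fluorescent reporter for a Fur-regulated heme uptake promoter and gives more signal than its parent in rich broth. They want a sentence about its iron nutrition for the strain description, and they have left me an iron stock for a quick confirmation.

That stock cannot confirm starvation. In efflux-deficient V. cholerae in LB, CpxR raises hutA without other Fur targets rising, and either adding iron or removing siderophore synthesis silences Cpx. This may not carry over, so I will first check what else regulates our promoter. Then I will measure several Fur targets from separate operons in the parent, the mutant and a cpxR deletion of each. A shared rise persisting without CpxR supports shortage. If the rise is solitary and needs CpxR, I will report no evidence of limitation in this broth.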